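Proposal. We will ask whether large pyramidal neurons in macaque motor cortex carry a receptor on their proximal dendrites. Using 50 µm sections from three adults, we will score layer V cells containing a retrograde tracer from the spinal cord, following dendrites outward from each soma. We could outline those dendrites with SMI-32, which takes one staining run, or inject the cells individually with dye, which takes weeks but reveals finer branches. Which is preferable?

Review. I paused over the use of a cell-type stain to support a claim about who expresses what. Such stains can include unsuspected populations, whose proteins are then ascribed to the advertised one. In macaque cortex, SMI-32 takes in some large multipolar neurons, probably interneurons, and so can suggest pyramidal expression where none exists.

For that to happen, however, interneurons must be able to enter the sample. Here, entry requires tracer carried from the spinal cord. Corticospinal neurons are pyramidal cells, and cortical interneurons send no axons there. Because each dendrite is followed from a traced soma, SMI-32 supplies only its outline.

Use SMI-32. Fine branches are irrelevant to a question about proximal dendrites, so score the receptor as proposed and report positive cells as corticospinal pyramidal neurons.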